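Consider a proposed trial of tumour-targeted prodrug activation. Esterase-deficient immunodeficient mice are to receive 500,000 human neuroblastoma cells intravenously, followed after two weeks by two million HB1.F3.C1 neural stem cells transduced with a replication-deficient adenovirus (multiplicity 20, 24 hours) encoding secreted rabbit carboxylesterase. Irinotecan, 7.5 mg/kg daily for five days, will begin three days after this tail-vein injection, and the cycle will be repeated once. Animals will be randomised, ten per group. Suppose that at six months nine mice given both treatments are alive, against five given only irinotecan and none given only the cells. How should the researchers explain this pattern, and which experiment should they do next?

The best working explanation is that carboxylesterase from the stem cells converts irinotecan into the much more potent SN-38, probably near tumour deposits, making the same dose more effective. The next experiment should be a larger repeat that adds control-vector cells plus irinotecan, with extra animals for measuring SN-38 in tumours, normal tissues and plasma.

The pattern fits prodrug activation. Cells alone save no mice, irinotecan alone saves some, and the combination saves most, in animals with little plasma esterase activity of their own. However, nine of ten against five of ten gives a two-sided Fisher's exact P of about 0.14, so the added benefit is promising but not established. Roughly 25 mice per group would give a good chance of confirming a difference that large.

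Might transduction or the foreign enzyme have altered the cells' migration? Poorer homing would put less enzyme at the tumours and shrink any benefit of targeting, so it would not create a survival advantage. Better homing would simply be part of how the treatment works, since the transduced cells are the therapy being tested. A replication-deficient vector at this modest multiplicity is also unlikely to disable them. Comparing migration before and after transduction is therefore not the priority.

If the survival advantage holds, depends on the enzyme, and comes with a rise in tumour SN-38 relative to plasma, the researchers can attribute it to tumour-targeted activation.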